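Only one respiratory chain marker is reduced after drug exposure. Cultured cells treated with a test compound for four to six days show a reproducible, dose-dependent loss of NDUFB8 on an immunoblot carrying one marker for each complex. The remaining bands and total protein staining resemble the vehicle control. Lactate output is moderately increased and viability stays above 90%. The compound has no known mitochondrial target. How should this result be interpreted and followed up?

The likeliest interpretation is a real loss of complex I, with increased glycolysis keeping the cells alive. NDUFB8 is unstable when unassembled, so it reports on the complex and need not be the target. Good viability in glucose does not exclude significant mitochondrial toxicity.

The leading explanation is that the compound impairs complex I assembly or stability, possibly by binding it directly. Next is partial inhibition of mitochondrial translation or mtDNA maintenance, which can affect complex I first. That is less likely if the unchanged complex IV marker is mtDNA-encoded COXI or COXII, provided the band is unsaturated. Disturbed iron or iron-sulfur supply comes third, because it usually lowers SDHB too.

Timing separates these most quickly. Measure oxygen consumption in previously untreated cells during the first hour of exposure, then follow respiration and NDUFB8 at one, two, four and six days. An immediate fall suggests direct inhibition. Confirm this in permeabilised cells, where respiration on pyruvate and malate should fall while succinate respiration is spared, and then by measuring rotenone-sensitive NADH oxidation in disrupted mitochondria. Useful comparators are 0.5 to 1 µM rotenone acutely and about 50 µg/mL chloramphenicol over the full course.

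If respiration declines only as protein disappears, run blue native PAGE and blot for other subunits, such as NDUFS1 and NDUFS3. Check COX4 and complex IV activity too, since COXII can stay normal despite complex IV deficiency in fibroblasts with inherited mitoribosomal defects, though this may not apply to drugs. Isolated complex I loss with accumulating intermediates favours an assembly defect. If complex IV also falls, measure mtDNA copy number by qPCR and, if that is preserved, mitochondrial translation. Should complex I activity and assembly both prove normal, verify the result with a second NDUFB8 antibody.

To judge whether it matters, repeat the dose response in glucose-free medium containing 10 mM galactose and dialysed serum, where greater toxicity supports a functional respiratory defect. Check recovery after washout, and compare the effective concentration with that needed for the intended activity. A close analogue lacking that activity is especially useful, since persistent NDUFB8 loss would point to an off-target effect.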